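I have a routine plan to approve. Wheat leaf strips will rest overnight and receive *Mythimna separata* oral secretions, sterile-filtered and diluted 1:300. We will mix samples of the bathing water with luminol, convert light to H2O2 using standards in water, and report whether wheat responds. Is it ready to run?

Live gut bacteria are the obvious objection, but filtration removes them. Dissolved material, however, passes straight into a reaction calibrated without it. Such passengers can hinder detection while the standards look perfect. I remember that RNA can stay with a protein throughout purification and make its DNA binding look feeble, probably by getting in the way.

My passengers would be small molecules from the caterpillar, and I might report no response from wheat that responds well. Crude secretions of the related *M. loreyi* suppress luminol even at 1:500 and can wholly obscure the burst in rice strips. For my species, that needs testing.

Before approving, I will add 2 µM H2O2 to water and to working-strength secretions, and compare the gains over unspiked tubes after five minutes. If secretions reduce the gain, I won't heat or dilute them. I will dialyze at 3.5 kDa, recheck recovery, and try the retained material at 1:100 over five hours.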